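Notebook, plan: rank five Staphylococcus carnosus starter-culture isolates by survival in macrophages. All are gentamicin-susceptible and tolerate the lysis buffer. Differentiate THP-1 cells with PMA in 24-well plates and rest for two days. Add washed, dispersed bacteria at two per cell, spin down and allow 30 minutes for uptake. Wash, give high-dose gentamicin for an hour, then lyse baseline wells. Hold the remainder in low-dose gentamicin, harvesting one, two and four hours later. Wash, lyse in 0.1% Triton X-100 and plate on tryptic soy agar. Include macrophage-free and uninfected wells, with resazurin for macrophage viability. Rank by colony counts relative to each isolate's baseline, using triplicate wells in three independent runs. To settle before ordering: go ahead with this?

A colony here represents any viable unit left after washing and lysis, so I need to consider whether it really came from inside a macrophage. Staphylococci can stick to plastic and cell surfaces, but all five isolates are gentamicin-susceptible, and the maintenance dose should suppress extracellular growth. If bacteria persisted without macrophage protection, the macrophage-free wells should reveal them. Clusters could distort both uptake and counts, although dispersing the inoculum and using only two bacteria per cell limit that risk.

What could make colonies disappear without macrophage killing? Detergent sensitivity is already excluded, and washing before lysis should leave little antibiotic to reach the agar. Gentamicin can enter macrophages by pinocytosis and reach phagosomes, which gives me more pause. However, accumulation is slow, so a one-hour pulse followed by at most four hours at low dose is much less concerning than an overnight exposure. Dying macrophages could also detach or expose their bacteria to the drug, but a light inoculum of this low-virulence species is unlikely to cause much damage, and resazurin against uninfected wells should flag substantial loss.

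I also wonder whether differences in uptake could pass for differences in survival. Dividing by each isolate's own baseline largely removes that effect. The baseline falls about 90 minutes after contact, so the ranking describes persistence after the earliest killing, which is a normal feature of this assay. Sampling at one, two and four hours gives a reasonable chance of separating isolates before counts become too low.

I would go ahead as planned. I am fairly confident that none of these risks will materially distort the ranking, although closely related starter isolates may turn out to be tied.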